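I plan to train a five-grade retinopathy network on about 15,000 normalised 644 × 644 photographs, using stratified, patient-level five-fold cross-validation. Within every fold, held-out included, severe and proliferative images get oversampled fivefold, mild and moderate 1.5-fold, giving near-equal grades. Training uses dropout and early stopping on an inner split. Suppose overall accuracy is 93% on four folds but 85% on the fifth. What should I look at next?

My first thought is that oversampling the held-out images might make the score noisy, since each rare-grade mistake counts five times. If those multipliers give near-equal grades, a fold of 3,000 photographs contains roughly 1,100 normal images, 730 each of mild and moderate, and 220 each of severe and proliferative. That becomes about 5,500 entries, so one severe image is worth about 0.09 percentage points. An eight-point drop needs nearly 90 extra errors among the 440 rare-grade images, or about 300 among the mild and moderate ones. I estimate a standard error of roughly 0.6 to 0.9 points, perhaps a little more with paired eyes. Duplication therefore cannot plausibly explain the gap, although it does mean that these scores approximate balanced accuracy, and should be labelled that way.

Could the fifth fold simply contain harder patients? Random stratified allocation of thousands of images should spread cameras and image quality fairly evenly. I would suspect this mainly if the folds were assigned in file order, or if a few patients contributed many photographs.

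That leaves the training run. Any two models share three quarters of their training data, so four agreeing and one falling well short suggests poor optimisation or a badly chosen stopping point. I would also make sure that the inner split was made by patient before oversampling, since copies on both sides would make early stopping reward memorisation.

I would look next at the fifth run's learning curves, stopping epoch and inner validation score beside the other four, along with its confusion matrix on unique images. Then I would retrain that fold with two or three new seeds. Recovery to about 93%, which I think likelier, would indicate training instability. If it stays near 85%, I would audit its errors by site, camera, grader and preprocessing. Either way, the original result belongs in the report.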